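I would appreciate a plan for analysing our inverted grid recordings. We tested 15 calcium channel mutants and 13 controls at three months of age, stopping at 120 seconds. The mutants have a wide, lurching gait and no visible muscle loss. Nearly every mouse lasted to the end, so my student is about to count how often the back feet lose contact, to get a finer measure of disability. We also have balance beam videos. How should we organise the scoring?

Have your student make that count, but expect the controls to score higher, possibly many times higher. Letting the back feet go while the front feet hold seems to be something a competent climber can afford. Your mutants are more likely to stay firmly attached and hesitate. Labelling the count as disability could turn your conclusion upside down.

Hide the genotypes and prepare a sheet with separate columns for hindlimb releases, forelimb releases and true mishaps, meaning missed grasps or lost holds followed straight away by a fall. Read the first as tentatively good, leave the second uninterpreted, and never sum the columns.

Add the number of stationary spells and the total seconds stationary, where larger values suggest poorer function. These spells can average less than three seconds, so test a minimum of about one second on a few coded videos before fixing it. Your hang times are similar enough for raw counts. Report them with the number of finishers, without claiming that they show normality.

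The approach is not widely validated, so run Spearman correlations against beam slips for mutants and controls separately. If more releases go with more slips, they may be failures in your line after all.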